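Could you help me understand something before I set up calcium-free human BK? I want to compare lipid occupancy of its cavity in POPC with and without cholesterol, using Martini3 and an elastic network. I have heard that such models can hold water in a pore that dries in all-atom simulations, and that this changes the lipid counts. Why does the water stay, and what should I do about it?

The cause is unsettled. The network may stop the pore narrowing, or Martini3's water and interaction parameters may be responsible. Resolution, electrostatics and restraints all differ between the setups, so their disagreement does not isolate a cause.

The consequence is clear in calcium-free Aplysia BK with intersubunit elastic bonds. Its wet pore takes in little lipid, while shutting water out raises entry sharply and all but removes the difference between membranes. That is a reason to check your channel and mixtures.

Compare cavity water and lipid counts with calcium-free atomistic data. Ordinary solvation is enough where both models stay wet. If only the atomistic pore dries, your best option is a dry counterpart for each membrane. Remove the cavity water and repel it from a sphere centred on a ring of pore-lining backbone beads, starting at a radius of 1.1 nm. Adjust radius and stiffness to dry the cavity alone, and restrain the backbone equally in both versions.

Whichever explanation is right, handle that mismatch by giving one cholesterol effect for the wet pore and another for the dry.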